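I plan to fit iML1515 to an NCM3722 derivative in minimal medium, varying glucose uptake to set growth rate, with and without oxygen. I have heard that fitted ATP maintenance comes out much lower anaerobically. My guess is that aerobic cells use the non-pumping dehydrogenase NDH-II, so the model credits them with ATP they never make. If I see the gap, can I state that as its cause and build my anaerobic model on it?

You can offer it only as a hypothesis. In this system, fitted maintenance rises to around 70 mmol/gDW/h in fast aerobic growth and sits near 20 anaerobically, almost flat. To see what that means, write the fitted residual as

M = S + YR − C,

where S is substrate-level ATP production, R is respiratory flux, Y is its assumed ATP yield and C is explicit cost.

Overestimating Y inflates M. Substituting NDH-II for NDH-I in the model cuts aerobic M by about 40%, still leaving twice the anaerobic figure. Real ATP spent in futile cycles would also raise M. The fit cannot separate these possibilities, and both remain unproven.

During fermentation, the oxygen-dependent term disappears, so an anaerobic fit works under either explanation. Since labs obtain differing results, first close oxygen, fix a fast anaerobic culture's growth and succinate secretion, and predict minimum glucose uptake. Keep your aerobic parameters there if uptake agrees within error. Otherwise, fit slope and intercept freely to uptake at several anaerobic growth rates, and build on that fit.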